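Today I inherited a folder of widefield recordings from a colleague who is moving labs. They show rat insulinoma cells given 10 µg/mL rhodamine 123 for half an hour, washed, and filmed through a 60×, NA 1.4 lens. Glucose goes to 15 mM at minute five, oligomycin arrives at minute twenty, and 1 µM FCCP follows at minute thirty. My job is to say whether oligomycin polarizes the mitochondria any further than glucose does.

The light in these movies comes from two pools, concentrated, quenched dye in mitochondria and dilute dye in the cytosol. Hyperpolarization drains the second pool, while the first supposedly stays equally bright. But mitochondria give off at least ten times more light, and oligomycin can dim them. Losing just 5% there could look like losing half the cytosolic dye. Outlining entire cells might therefore give me the same wrong answer in every dish, however I normalize.

Nuclear dye follows the cytosol, so I'll measure that, provided no mitochondrion wanders through. To be sure, I'll remove diffuse fluorescence with a spatial high-pass filter, collapse all the frames into a maximum projection, and draw inside the nuclear spaces that remain empty. Those outlines go back onto the unfiltered images, where I'll subtract background and divide by the first five minutes' mean. FCCP ought to push these values up.

Next I'll overlay nuclear, filtered mitochondrial and whole-cell traces. A nuclear decline at minute twenty would support further polarization. If only the other two decline, I have no evidence for it. My answer will be semiquantitative, and I'll suggest confirming it with nonquenching TMRM.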